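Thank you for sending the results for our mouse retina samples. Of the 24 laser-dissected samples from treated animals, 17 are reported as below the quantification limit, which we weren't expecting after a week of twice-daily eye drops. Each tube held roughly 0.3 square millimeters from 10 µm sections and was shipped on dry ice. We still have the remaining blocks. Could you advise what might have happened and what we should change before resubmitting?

The most likely explanation is too little tissue for the low concentrations that eye drops deliver to the retina. An area of 0.3 square millimeters at 10 µm is only about 3 µg of tissue. At an illustrative 100 ng/g, that contains 0.3 pg of drug, and usually only part of the extract is injected. These results therefore don't establish that the drug was absent.

Retinal exposure may also have been very low, particularly if the eyes were collected long after the last dose. The other main possibility is loss during preparation, since fixation, sucrose cryoprotection, staining and rinsing can all remove drug. If the eyes were fixed or soaked in sucrose, you will probably need new, snap-frozen tissue.

Before resubmitting everything, we suggest a pilot using two or three treated blocks, including one that gave a measurable result, plus an untreated control. Pool about 10 to 15 square millimeters of unfixed, unstained retina from 20 µm sections, if your laser cuts them cleanly, giving roughly 70 to 100 times more tissue. Avoid surrounding OCT, which suppresses the signal, minimize time at room temperature, check that the pieces reached the tube, and ship on dry ice again. Cut from the back of the eye forward where possible and clean the blade, because drug from the cornea can contaminate the retina.

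Please include cornea separately as a positive control. Measurable drug in the larger retinal samples would confirm that sample size was the problem. Drug in the cornea alone would suggest low retinal exposure, while none in either would point toward processing, stability or dosing. Microdissection may lose more drug from one tissue than another, so before concluding that exposure is low, check homogenized retina from the same animal's other eye, if also treated. If you don't need individual layers, whole retina is the best fallback, providing a few milligrams per eye.

Send us the dose, time since the last drop, preparation details and collected areas, so we can estimate the quantification limit per gram and see whether a smaller extraction volume would help.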